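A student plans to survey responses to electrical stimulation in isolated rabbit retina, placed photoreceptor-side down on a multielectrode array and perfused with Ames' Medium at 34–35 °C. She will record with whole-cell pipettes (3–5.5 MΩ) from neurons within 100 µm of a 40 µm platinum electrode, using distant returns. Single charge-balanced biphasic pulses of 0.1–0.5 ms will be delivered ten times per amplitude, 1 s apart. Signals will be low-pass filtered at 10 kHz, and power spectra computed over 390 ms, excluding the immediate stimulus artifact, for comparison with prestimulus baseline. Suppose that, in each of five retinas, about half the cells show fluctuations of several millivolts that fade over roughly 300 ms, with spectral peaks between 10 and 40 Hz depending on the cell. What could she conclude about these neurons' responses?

The obvious reading is that a single brief pulse evokes a damped membrane potential oscillation in about half the sampled neurons, outlasting the stimulus several hundredfold or more.

This would be undone if the pulse made the electrodes or amplifier ring, but that would require a lightly damped resonance at tens of hertz. A 10 kHz filter settles in well under a millisecond, and pipette transients last at most a few milliseconds. The platinum interface can discharge more slowly, but it does so as a smooth decay, without repeated cycles. An instrumental resonance should also keep much the same frequency on the same rig, whereas these peaks vary fourfold between cells and are absent from half of them. Both the frequencies and the duration suit retinal synaptic feedback and membrane conductances.

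The physiological reading therefore holds. She can conclude that, reproducibly across five retinas, stimulation evokes oscillations of several millivolts in a subset of nearby neurons, with cell-dependent frequencies of 10–40 Hz, fading over roughly 300 ms.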